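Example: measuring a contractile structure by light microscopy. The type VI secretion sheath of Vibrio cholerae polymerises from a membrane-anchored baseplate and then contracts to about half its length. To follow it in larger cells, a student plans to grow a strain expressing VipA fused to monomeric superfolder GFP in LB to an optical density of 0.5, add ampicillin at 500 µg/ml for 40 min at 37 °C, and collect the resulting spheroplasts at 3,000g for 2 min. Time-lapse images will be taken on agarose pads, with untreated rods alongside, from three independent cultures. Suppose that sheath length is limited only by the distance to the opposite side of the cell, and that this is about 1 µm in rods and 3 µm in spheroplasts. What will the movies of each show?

The fluorescence reports where VipA is concentrated, so an assembled sheath appears as a bright line over a diffuse pool of subunits. Aggregates could also be bright, but they would not grow steadily from the cell edge and then abruptly halve in length. Monomeric GFP makes tag-driven clustering unlikely. If the machine were inactive, the movies would show only diffuse signal or static spots.

The main concern is that ampicillin might disable the anchor by removing peptidoglycan. To change the outcome, it would have to inactivate most machines. However, the baseplate sits on a complex spanning the two membranes, both of which are retained, and V. cholerae tolerates beta-lactams by forming viable, metabolically active spheres. Some cells may burst during handling and some machines may fail, but that would reduce the number of events without shortening those in intact cells. Contraction itself would show that the firing mechanism works, although it would not prove delivery into a target.

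Geometry matters slightly, because a sheath tilted out of the focal plane looks shorter. Measuring those with both ends in focus keeps this error well below a threefold difference.

The movies should therefore show sheaths growing across rods to about 1 µm and contracting to about 0.5 µm, while those spanning spheroplasts reach about 3 µm and contract to about 1.5 µm. At a similar polymerisation rate, the longer sheaths will take roughly three times as long to assemble. In both, contraction will usually occur between consecutive frames, followed by disassembly through ClpV.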